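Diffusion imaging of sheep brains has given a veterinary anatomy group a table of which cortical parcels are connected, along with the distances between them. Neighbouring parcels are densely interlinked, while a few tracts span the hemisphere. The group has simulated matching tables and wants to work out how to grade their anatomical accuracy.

Those densely interlinked neighbours form triangles. Moving short edges breaks triangles, shifting clustering and hence max(KS), the largest gap between network-statistic distributions. Long edges close fewer triangles but link hubs, so length-matched moves disturb the score less and hub positions more.

It follows that accuracy needs measuring by length. For real edges E and simulated edges G within each band, calculate recovery = |E ∩ G| / |E|, then check hubs by degree rank correlation.

This reasoning comes from human data. Test it in sheep by rewiring shortest-first versus longest-first and comparing scores and degree correlations.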